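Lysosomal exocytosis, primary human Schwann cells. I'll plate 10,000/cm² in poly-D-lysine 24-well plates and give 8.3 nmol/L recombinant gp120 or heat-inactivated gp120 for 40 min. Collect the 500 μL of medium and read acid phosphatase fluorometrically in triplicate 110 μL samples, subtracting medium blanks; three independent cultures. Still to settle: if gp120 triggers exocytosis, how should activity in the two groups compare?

Acid phosphatase in the medium does not reveal how it got out. Lysosomes fusing with the plasma membrane release it, but so do ruptured cells, and there is no separate leakage readout here. Could gp120 be killing enough cells to mimic secretion?

For that, the native protein would have to break open cells within 40 minutes. The dose of 8.3 nmol/L is roughly 1 μg/mL, an ordinary concentration for receptor signalling. Soluble gp120 binds receptors and is not a pore-forming protein; the membrane fusion machinery is in gp41. Where gp120 is toxic, death generally develops over many hours to days, and cells in early apoptosis still have intact membranes. Calcium-triggered lysosomal fusion takes seconds to minutes, so it fits this window well. Any damage from medium changes, pipetting or the protein's buffer is shared with the heat-inactivated group. Lysis is therefore an unlikely source of a difference between them.

If gp120 triggers exocytosis, blank-subtracted activity should be higher in medium from gp120-treated cells than in medium from cells given heat-inactivated gp120. The control should sit at a low basal level, probably above the blank, because of constitutive release and handling. The size of the rise can't be predicted closely, but it may be modest, since only a fraction of lysosomes usually fuse after a stimulus.

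Each well holds roughly 19,000 cells at plating, the same in both groups, so activities can be compared directly. The three 110 μL samples use 330 of the 500 μL collected. Average these technical replicates, then compare treatments paired within each culture, giving n = 3.

The expected result is a ratio of native to heat-inactivated gp120 above 1 in each of the three cultures, consistent with lysosomal exocytosis that depends on the folded protein.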